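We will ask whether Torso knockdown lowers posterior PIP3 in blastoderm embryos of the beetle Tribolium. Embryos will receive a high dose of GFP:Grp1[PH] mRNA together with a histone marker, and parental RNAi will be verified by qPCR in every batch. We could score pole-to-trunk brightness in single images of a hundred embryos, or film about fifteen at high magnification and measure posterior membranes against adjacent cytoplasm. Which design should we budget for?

Most reviewers would query knockdown efficiency, but the batchwise qPCR covers that.

I am more interested in what a large pool of sensor does once its ligand is withdrawn. Freed molecules may attach to lower-affinity partners, and regions rich in membrane can look bright regardless. Regional fluorescence then stops following the ligand in precisely the samples that matter.

In Drosophila, this sensor at high expression remains enriched at the poles without Torso, and can expand, possibly through binding to other lipids. For beetles that is only a suspicion, but the ingredients are the same. The pole-to-trunk score could overstate PIP3 after knockdown, suggesting an evolutionary difference where there is merely a reporter artefact.

Budget for the movies. In flies, the decrease emerges in membrane-to-cytoplasm ratios of individual pole buds, and even then, on limited evidence, at cycle 10 metaphase but not 150 seconds earlier. Neither that anatomy nor that timing can be assumed in Tribolium. Start with stacks at 1 µm spacing every 30 seconds, calculate a ratio for the membrane and cytoplasm around each posterior nucleus, and average within embryos. Align on metaphase of a defined division, and choose the comparison time from a separate pilot. Include a lower mRNA dose in that pilot, which should weaken any persistence caused by excess sensor. Finally, put a general membrane marker through the same analysis, since a matching change would point to geometry.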